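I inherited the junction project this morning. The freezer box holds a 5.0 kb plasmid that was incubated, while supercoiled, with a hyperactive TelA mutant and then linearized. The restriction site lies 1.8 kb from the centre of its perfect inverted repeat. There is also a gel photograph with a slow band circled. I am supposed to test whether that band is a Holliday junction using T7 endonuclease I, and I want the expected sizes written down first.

My arms are a = 1.8 kb and b = 3.2 kb, and those are the main bands I should expect. The familiar two-strand model would send me looking for paired arms, but this kind of TelA junction mostly comes apart as if cut on every strand. Even 3 units for 10 minutes at 30 °C can do that.

I will pencil in a + b = 5.0, 2a = 3.6 and 2b = 6.4 kb as minor bands. The 1.8 kb arm should stain less than its equimolar partner.

I need to excise the slow band first, or leftover substrate will mask the 5.0 kb product. Since normal telomere resolution also gives arm-sized DNA, I will load some purified material untreated. I will also digest unreacted linear plasmid to see whether the site itself gets cut. If neither control contains arms, their release supports a junction.

I will not count on a central mutation to restore paired arms, because that is unreliable. The evidence is limited to one resolvase system, and overdigestion remains possible, so spare material goes into a lower-dose time course.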